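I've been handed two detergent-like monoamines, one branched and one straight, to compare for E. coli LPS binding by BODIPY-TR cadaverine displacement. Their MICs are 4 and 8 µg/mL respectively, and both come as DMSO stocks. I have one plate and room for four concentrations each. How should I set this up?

I'm choosing doses for molecules that like to cluster, and clustering can pull a response down as the dose goes up. A plant extract can damage cell membranes less at higher concentration, possibly because its harmful constituents precipitate. If my fluorescence behaves like that damage, generous doses could make the better binder look worse.

One charge needn't mean a weak response: a quarter of the MIC can displace plenty of probe. From about twice the MIC the signal can sink, even below the critical micelle concentration, probably through quenching in mixed micelles with LPS. An LPS-free control could miss it.

I'll use 0.5, 1, 2 and 4 µg/mL for the branched compound and 1, 2, 4 and 8 for the straight one. With DMSO held constant, I'll compare the rising portions at matched molarity.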